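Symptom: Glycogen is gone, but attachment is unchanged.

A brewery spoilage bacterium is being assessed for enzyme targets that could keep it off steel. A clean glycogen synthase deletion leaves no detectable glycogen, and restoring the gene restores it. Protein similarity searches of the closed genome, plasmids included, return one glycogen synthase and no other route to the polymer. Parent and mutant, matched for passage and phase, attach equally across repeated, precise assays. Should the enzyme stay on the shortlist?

Action: Remove it from the shortlist for attachment under these conditions.

A knockout can mislead when a second copy of the enzyme makes little of the total product yet controls the behavior. Reports of this are mixed between labs, so it is something to check in each strain. Your genome search has already done that and found only one enzyme for the job. The deletion therefore removes the activity that a selective inhibitor would block. Record that glycogen synthase is dispensable in this assay, and move to the next candidate.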